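When marrow fat is measured by μCT in decalcified, osmium-stained mouse tibiae, the cortex is sometimes ruptured in the proximal shaft. Ruptured bones read lower for proximal and total fat, while distal fat shows no detectable loss. Good distal staining therefore does not validate a bone. In ruptured bones, even a strong treatment effect sometimes fails to show, and pooling them with intact bones risks hiding smaller differences between groups.

The likely explanation is that marrow escapes through the break, as cross-sections suggest, although a processing batch effect is not excluded. Why bones rupture is unknown. On limited evidence, ruptures are associated with about 30 months in cold PBS after fixation plus air transport, and are not expected with routine handling or after about 12 months without flying. Neither storage nor flight is an established cause, and these times are not limits. Inspect every set, whatever its history. If you find ruptures, shorter storage and no flights before analysis are the first things to try.

**What to do**

1. Before segmenting, inspect each bone's proximal cross-sections, blind to group, with contrast set for the faint cortex. Label it intact or ruptured. Look for a broken wall: sparse staining and vascular canals do not count.
2. Tabulate ruptures by group, sex, storage, transport and batch, since uneven rates can distort comparisons.
3. Measure fat volume separately above and below the tibia-fibula junction.
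4. Compare ruptured with intact bones in each region, matching sex, genotype, treatment and batch where possible.
5. A workable analysis is to base proximal and total results on intact bones, and also show the results with ruptured bones included. Keep distal values from ruptured bones if your comparison supports it, and give sample sizes per region.

If a whole group is ruptured, treat its proximal and total values as likely underestimates and a null result as inconclusive. One usable cross-check is qPCR for Adipoq and Fabp4 in the opposite, unfixed tibia. Both are PPARγ targets, so they need not track fat volume under drugs such as rosiglitazone.

**Limits**

Ruptures occur in both sexes and do not require drug treatment. The lower readings are established only in females with drug-expanded marrow fat. The loss in low-fat bones, in other bones and after dissection damage is not established, so check those too.

If every cortex is intact, analyse as usual. If any is ruptured, compare by region and draw proximal and total conclusions from intact bones, however good the distal staining looks.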